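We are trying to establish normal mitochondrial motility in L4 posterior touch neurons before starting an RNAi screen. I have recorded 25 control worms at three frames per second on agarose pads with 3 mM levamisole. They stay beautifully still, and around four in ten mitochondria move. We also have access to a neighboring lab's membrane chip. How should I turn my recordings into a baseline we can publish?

Numbers like yours come from neurons in an animal bathed in a cholinergic drug, so they include whatever that drug does to transport. Expect your dose to raise the moving fraction about twofold and cut anterograde speed by roughly a quarter. Averaging your movies would probably overstate one baseline and understate the other.

Borrow the chip and take your baseline from untreated worms. Since the supporting evidence is slim, check the shift yourself using about fifteen L4s each for chip, levamisole, and chip with levamisole, at unchanged pressure. Agreement between the two drugged groups implicates levamisole, whereas agreement between the two chip groups points to mounting.

Standardize region and duration, require at least 0.6 μm of travel over five frames, and verify subthreshold jitter and equal visibility of faint mitochondria. Compare each animal's moving-to-total ratio by ANOVA with corrected pairwise tests, and report directional speed and flux separately.

Your screen can still use levamisole, provided that controls receive the same dose for the same time. Keep those recordings out of the untreated baseline.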